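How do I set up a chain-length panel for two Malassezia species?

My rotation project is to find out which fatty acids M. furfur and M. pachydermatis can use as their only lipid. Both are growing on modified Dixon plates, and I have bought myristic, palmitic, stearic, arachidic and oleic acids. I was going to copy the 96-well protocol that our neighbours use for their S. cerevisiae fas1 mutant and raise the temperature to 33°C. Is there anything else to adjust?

Check which detergent your neighbours use. If it is Brij-58, replace it with Tergitol NP-40, taking care not to order Nonidet P-40. Brij works for their mutant, but neither of your species grows in it after lipid starvation, even with 1 mM oleic or palmitic acid. Your panel would give false negatives, and diluting the Brij won't rescue it. Nobody knows whether the problem is inhibition or delivery. The faint growth associated with older Brij recipes may have come from rich-medium lipids or Tween in the inoculum.

With 1% Tergitol, both acids support good growth, while the detergent alone supports none. Tween is no substitute because it supplies mixed fatty acids itself.

1. Pick colonies into water containing no Tween.
2. Adjust to roughly 5 million cells per ml in minimal medium free of lipid and detergent, and shake for three days at 33°C. About three quarters should survive. Don't starve the fas1 mutant this way, as nearly all its cells can die within hours.
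3. Warm each acid into 10% Tergitol at 5–10 mM, using the same concentration throughout, and filter. Rewarm the saturated stocks on the day.
4. Add 15 µl of stock and 15 µl of starved cells to 120 µl of minimal medium. Include Tergitol-only wells and a cell-free blank for every supplement.
5. Record OD600 every hour for 72 hours with shaking at 33°C, then subtract the matching blanks. Use a microscope too, because saturated chains of 16 or more carbons can form aggregates.

Palmitic and oleic acids should look comparable, and 2 g/l ox bile with Tergitol should beat both. If palmitic acid fails although starved cells recover in Dixon medium in about a day, suspect the carrier first.

Expect modest M. pachydermatis growth on stearic and arachidic acids. Free myristic acid should be poor, which doesn't rule out its use in other forms. Strain coverage is narrow, and the Brij failure is less well documented for M. pachydermatis, so begin by testing both detergents with and without palmitic acid.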